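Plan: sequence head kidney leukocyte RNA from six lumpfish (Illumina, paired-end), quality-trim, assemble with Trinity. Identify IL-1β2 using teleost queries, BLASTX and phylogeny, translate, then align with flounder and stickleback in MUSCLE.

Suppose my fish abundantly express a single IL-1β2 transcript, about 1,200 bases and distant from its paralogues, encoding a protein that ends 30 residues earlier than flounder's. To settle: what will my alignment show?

Trinity builds transcripts from overlapping reads, so an abundant 1,200-base message will be covered many times at each coding position. Could an error create a false stop or drop a segment? Illumina miscalls are rare after trimming and would be heavily outvoted. With deep paired coverage, one transcript and no close paralogue, there is little opportunity for a gap or misjoin. The assembly should recover the full reading frame, its true stop and the following untranslated sequence.

The alignment will show lumpfish IL-1β2 matching through the shared region and ending about 30 residues before flounder, with terminal gaps opposite flounder's remaining residues. That reflects a real, shorter C-terminus.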